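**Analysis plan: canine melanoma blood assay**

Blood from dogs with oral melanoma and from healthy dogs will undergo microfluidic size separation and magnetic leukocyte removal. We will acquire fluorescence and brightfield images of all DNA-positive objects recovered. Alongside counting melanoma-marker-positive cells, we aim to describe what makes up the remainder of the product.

We will score bare nuclei explicitly, because they can survive both enrichment steps, greatly outnumber erythroblasts and go unrecognized by lineage antibodies. They will be defined as concanavalin A-positive events lacking melanoma and lineage markers, with thresholds set on intact canine cells and isolated nuclei. Dog-validated equivalents of CD45/CD16, glycophorin A and CD41 stains will identify leukocytes, erythroblasts and megakaryocytes. Combined coverage far below 90% will prompt a staining review. That benchmark is tentative and unverified in dogs, so we will report our own fractions and confirm absent cytoplasm in brightfield.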